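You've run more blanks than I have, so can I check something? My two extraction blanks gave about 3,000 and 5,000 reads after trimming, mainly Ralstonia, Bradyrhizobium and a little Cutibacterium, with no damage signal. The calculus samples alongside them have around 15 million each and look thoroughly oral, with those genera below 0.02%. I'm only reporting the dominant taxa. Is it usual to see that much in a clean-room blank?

Yes, that's normal, even in a clean room. Ralstonia and Bradyrhizobium are classic reagent contaminants, Cutibacterium usually comes from skin, and the lack of damage fits modern background. With those genera below 0.02% in thoroughly oral samples, your dominant taxa are unaffected, so go ahead.

For the write-up:

- Report both blanks' read counts and main genera, along with their abundance in the samples.
- Say how the blanks were pooled, since their read counts depend partly on how much was loaded.
- Deposit the blank reads with the sample data.

There's no need to re-extract or subtract anything. Avoid automatically removing every taxon seen in a blank, because a few stray reads from your samples could cost you real oral species.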